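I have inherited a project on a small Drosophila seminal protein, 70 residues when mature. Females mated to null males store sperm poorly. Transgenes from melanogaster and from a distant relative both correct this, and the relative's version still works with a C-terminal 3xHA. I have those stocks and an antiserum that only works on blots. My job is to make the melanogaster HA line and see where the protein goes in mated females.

What do I actually know? The two proteins do the same job, and one accepts HA. Their ends may pack or be processed differently, so my fusion is untested and could have no activity at all. Ordering more injections of it would not protect me.

I will therefore order three constructs together: the requested one, one with a single short tag, and one tagged just after the signal peptide. The relative's tagged stock stays in the rotation.

Each goes into the null background. Before expanding anything, I will count stored sperm, using wild-type, null and untagged-rescue males for comparison. HA signal in the storage organs will not count as success, because a dead protein might arrive there too. If several lines transfer intact fusion without restoring storage, I will drop that design.

Should all three fail, I will image the relative's functional fusion and label it a surrogate. The antiserum gives me an independent check: I can blot fractions of female tracts after wild-type matings, with compartment markers and a control for cell breakage, to see whether the untagged melanogaster protein is in the same place.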